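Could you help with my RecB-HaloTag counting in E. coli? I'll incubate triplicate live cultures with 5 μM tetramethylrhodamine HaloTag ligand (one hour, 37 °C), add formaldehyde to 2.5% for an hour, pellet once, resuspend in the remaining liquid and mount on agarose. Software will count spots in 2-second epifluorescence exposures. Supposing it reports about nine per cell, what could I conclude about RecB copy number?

I'll follow the dye through this. For an hour it enters living cells, and a few molecules bind covalently to RecB-HaloTag. The rest stay free or associate with membranes and other cell material. Formaldehyde then kills the cells, stopping active efflux while they are still bathed in ligand. They are pelleted once and resuspended in the same liquid, so at no point does the unbound dye get washed away.

How much does that matter? At 5 μM there are about 3,000 dye molecules per femtolitre, roughly one cell volume, against perhaps five or ten RecB molecules. Epifluorescence also collects light from the dye above, below and around the cell. Diffusion into the agarose will dilute it, but even a hundredfold drop leaves more free dye than target in each cell volume, and dye stuck to cells will leave more slowly.

I wonder whether the long exposure rescues this, since freely moving dye blurs while fixed RecB stays sharp. But blurred dye still contributes background and photon noise, and any dye stuck to the cell or coverslip makes a spot just as a labelled protein does. Software can readily find several maxima in a bright, uneven cell. Nine sounds plausible for RecB, but it is also about what could fit as resolvable peaks in something that small, and all three cultures would share the artefact.

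So I couldn't conclude anything about copy number from those nine spots. I expect them to be mostly background fluctuations and nonspecifically retained dye. I'd wash the live cells promptly four or five times in dye-free medium, changing tubes, then fix and wash again. I'd process an untagged strain identically and trust the counts only once it is nearly blank and the tagged strain's spots mostly bleach in single steps.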